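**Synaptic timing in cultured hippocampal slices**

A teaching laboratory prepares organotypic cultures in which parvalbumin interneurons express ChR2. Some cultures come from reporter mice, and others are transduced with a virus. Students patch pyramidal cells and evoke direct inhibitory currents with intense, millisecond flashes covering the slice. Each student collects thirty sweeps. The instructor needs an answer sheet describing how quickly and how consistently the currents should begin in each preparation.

The answer sheet should predict a possibly later onset in reporter cultures and similarly low jitter in both preparations. Weaker expression can postpone the spike without making it unreliable under intense light. Assuming that slower also means noisier confuses a distribution's position with its width, since shifting every onset equally preserves their spread. Students should time each sweep from flash to current onset, then compare per-cell means and standard deviations separately. This expectation rests on limited evidence from acute slices, so the instructor should first try a few cultures.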